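In 1% Empigen, a detergent that removes loosely attached proteins from RNA, the exon junction complex holds fast. It locks around spliced RNA, so even a subunit that binds indirectly can pull the RNA down without crosslinking.

Ubiquitin joined to cysteine also exceeds expectations. Given abundant material and no reducing agent, enough of this delicate linkage escapes boiling and digestion for mass spectrometry to find it.

The mechanisms differ, but each measurement works after a step presumed fatal to it.

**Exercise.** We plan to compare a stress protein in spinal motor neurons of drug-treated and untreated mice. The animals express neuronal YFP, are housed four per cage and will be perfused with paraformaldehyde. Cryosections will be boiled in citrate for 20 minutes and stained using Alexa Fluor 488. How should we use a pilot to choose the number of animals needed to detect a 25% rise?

**Solution.** The calculation presumes that preparation leaves no earlier signal in the measurement, but strong signals often persist in part. YFP faces boiling as the complex faces detergent and the linkage faces digestion. If it lasts, the pilot's mean and variance will partly describe the reporter, a real percentage rise will look smaller, and extra mice won't remove the bias.

In fixed zebrafish retina, boiling can quench GFP while YFP inexplicably stays bright. Laboratories disagree, and mouse cord needs its own test. Before the pilot, image unstained sections before and after retrieval at the planned exposure, beside treated tissue from a non-transgenic littermate. Unless YFP matches that background, use it to outline neurons and move the target to far-red. Subtract same-line no-primary background, and calculate group size from the variation between animals in that channel.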